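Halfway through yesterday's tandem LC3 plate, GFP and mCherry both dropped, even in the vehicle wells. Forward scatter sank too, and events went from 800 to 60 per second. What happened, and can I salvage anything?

This was most likely a partial clog or air in the sample line. Either can cut the event rate and disturb the cells' path through the lasers, so scatter and both colours fall together. An autophagy change wouldn't do that, particularly in vehicle wells.

Plot forward scatter and each colour against time, in acquisition order. An abrupt drop that persists across wells points to a clog, while erratic signals suggest air, perhaps from an emptied well or low sheath. The other candidate is cell damage, if the later wells dried out or sat too long in trypsin. That tends to follow your pipetting order or worsen gradually, with more debris and dead cells. Settling alone would lower the event rate without making cells dimmer. If nobody has cleaned the instrument since, run QC beads, as dim or broad peaks would confirm an instrument problem.

The wells before the drop should be usable, provided they include their own vehicle and positive controls. Gate on the stable time window and exclude the last well or two before the failure. I wouldn't use the later wells, even if their ratios look sensible or you normalise to late vehicle wells, because disturbed flow can alter the timing between lasers and affect the two colours unequally. Leftover live cells will have changed overnight, so repeat those treatments with fresh cells, plus a few conditions from the good half for comparison.

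Before the repeat, check the sheath and waste tanks, run the cleaning and debubbling cycles, and confirm that beads pass. If they still fail, ask the facility to check the probe and sample line. Resuspend cells in PBS with 2% serum and 2 mM EDTA, filter through 40 µm mesh, and leave spare volume so the probe never draws air. Turn on mixing and rinses between wells, and put controls in every row so that another interrupted plate is still partly usable.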